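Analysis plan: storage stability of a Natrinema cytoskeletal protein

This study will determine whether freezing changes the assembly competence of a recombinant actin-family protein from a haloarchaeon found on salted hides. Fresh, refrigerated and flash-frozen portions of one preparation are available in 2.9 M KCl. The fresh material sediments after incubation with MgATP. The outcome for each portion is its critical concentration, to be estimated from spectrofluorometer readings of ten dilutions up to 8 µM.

The customary assay adds ATP and follows right-angle scattering in plain buffer, but a haloarchaeal actin can assemble without raising that signal. Sound material could therefore be scored as spoiled.

We will first test fresh protein at 8 µM with 3 mM MgATP, both with and without 17.6% PEG 8000. Because support for this amount is limited to one protein, it will be adjusted until ATP samples clearly exceed ADP and protein-free controls without salt crystallizing. PEG will be omitted if the signal is already strong without it. The chosen condition will apply to every portion.

Dilutions will be read at 90° and 315 nm after three hours at 37 °C, and a subset will be reread to establish a plateau. Intensities, corrected with matching PEG blanks, will be modeled as I = b + m·max(0, C − Cc), where C is total protein and Cc is the critical concentration. Several points must fall below Cc.

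Since crowding could mask weakened assembly, each portion will also be pelleted without PEG. Both estimates will be reported as apparent.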